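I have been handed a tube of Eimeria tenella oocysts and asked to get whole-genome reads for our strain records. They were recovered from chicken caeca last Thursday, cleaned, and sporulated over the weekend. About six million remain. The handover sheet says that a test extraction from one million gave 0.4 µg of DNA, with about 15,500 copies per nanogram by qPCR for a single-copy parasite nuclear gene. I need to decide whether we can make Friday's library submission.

My first concern with oocysts this young is whose DNA I would be sequencing. Even after cleaning, a recent harvest can carry so much host and bacterial DNA that hardly any reads belong to the parasite. In that case I would leave it in 2% potassium dichromate at room temperature until about five weeks after harvest, which probably lets the foreign DNA decay.

But the qPCR figure answers that concern. A 53 Mb genome weighs about 0.058 pg. Allowing about 6% for organelles, a nanogram of pure parasite DNA should hold roughly 16,000 nuclear copies, and this extract is almost there. The yield agrees, since a million sporulated oocysts contain about 0.5 µg and I see no excess. There is almost nothing for storage to remove.

So I will extract tomorrow. I will wash the oocysts, break them with 0.5 mm glass beads, starting with three 30-second bursts, and purify the DNA. It can go in on Friday, and I will check the mapped fraction as usual when the reads arrive.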